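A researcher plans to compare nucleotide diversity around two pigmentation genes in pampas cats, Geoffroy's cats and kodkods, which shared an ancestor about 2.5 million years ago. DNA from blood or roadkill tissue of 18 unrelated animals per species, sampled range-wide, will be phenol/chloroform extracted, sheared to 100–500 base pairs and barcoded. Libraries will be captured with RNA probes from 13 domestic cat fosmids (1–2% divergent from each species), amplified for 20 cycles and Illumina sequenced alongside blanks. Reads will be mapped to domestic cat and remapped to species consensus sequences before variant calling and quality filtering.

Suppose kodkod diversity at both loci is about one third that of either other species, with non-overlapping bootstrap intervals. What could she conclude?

Let's follow a kodkod allele from the animal to the diversity estimate, remembering that an artefact would have to erase about two thirds of the pairwise differences in that species alone. We start with extraction and shearing, which don't favour either allele. Roadkill DNA may be degraded, but we want short fragments anyway. A poor library amplified for 20 cycles could yield few independent molecules and lose heterozygotes, but the shortage would need to be severe across most kodkods, and it would be obvious in unique read depth and callable sites.

Next we reach capture and mapping, where divergent alleles could be left behind. Long RNA probes readily tolerate 1–2% mismatch, and all three species are about equally distant from the domestic cat. Two alleles within a species usually differ by only a base or so across a probe, so we expect nearly equal recovery. Aligners also handle this divergence easily, and remapping to each species' consensus reduces the remaining bias. Roughly, we might lose a few percent of variants, far short of a threefold effect.

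Finally we get to the number and what it means. Eighteen unrelated animals sampled across the range give us 36 copies of an autosomal locus, so we are unlikely to be measuring one family or locality. Could we attribute the reduction to selection on pigmentation? A smaller long-term population or a bottleneck would lower diversity at both loci together, and that fits the kodkod's very restricted range.

She can conclude that kodkods really do have about one third the nucleotide diversity of the other two species in these two regions. Smaller effective population size is the simplest explanation. Extending the finding to the whole genome, or claiming selective sweeps, would require comparison with unlinked neutral loci, but the comparison she planned stands.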